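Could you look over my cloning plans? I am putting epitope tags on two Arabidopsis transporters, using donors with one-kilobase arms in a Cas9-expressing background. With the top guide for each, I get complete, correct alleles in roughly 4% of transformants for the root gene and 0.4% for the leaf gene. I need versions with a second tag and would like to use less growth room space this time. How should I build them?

The usual move is to load both vectors with extra guides, but that could spoil your better experiment. At an already efficient target, added cassettes, whether repeats or new guides, may leave cutting unchanged and cost you most of your precise alleles. Junction PCR can look healthy throughout.

For the root gene, stay with one cassette. Screening 3/p plants, where p is the precise rate, gives about a 95% chance of at least one hit, so allow 75.

The leaf gene would need about 750, and poor targeting like that is where additions may pay. Try three copies of the top guide or four different guides, and also try your second-best guide by itself. You can probably keep the same U6 promoter throughout.

Pick the winner by correct full-length products from primers outside both arms, tallying junction positives separately. The evidence is sparse and experience varies among labs, so verify any gain by growing the one-cassette design in the same batch, measuring indels, and applying Fisher's exact test to precise counts.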